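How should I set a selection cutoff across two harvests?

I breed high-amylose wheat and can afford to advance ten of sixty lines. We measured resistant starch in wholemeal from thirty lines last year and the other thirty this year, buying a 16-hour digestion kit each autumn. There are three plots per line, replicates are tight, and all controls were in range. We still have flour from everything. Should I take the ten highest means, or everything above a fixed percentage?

Either cutoff could select lines for the enzyme they happened to meet. Your kits may have contained different pancreatic α-amylase lots, which can move wholemeal readings as much as twofold, possibly more, while leaving controls and purified starch almost untouched. Tight replicates cannot reveal that. How often it happens is unknown, so check before discarding seed.

1. Look up the α-amylase lot numbers. If they differ or are missing, do not merge the tables.
2. In that case, reserve one lot and reassay the retained flours, mixing harvests within runs. Use all three plots, identical milling and dry weights, with normal and high-amylose reference wholemeals in every run.
3. Retest the contenders, including those below the cutoff but within reach, with another lot.
4. Favour lines that do well with both, and treat disputed places as unresolved.

Don't rescale last year's values using one check variety. The shift varies between flours, so even a clear lead within one run can nearly vanish with another lot. Remember also that reassaying leaves any real seasonal effect in place.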